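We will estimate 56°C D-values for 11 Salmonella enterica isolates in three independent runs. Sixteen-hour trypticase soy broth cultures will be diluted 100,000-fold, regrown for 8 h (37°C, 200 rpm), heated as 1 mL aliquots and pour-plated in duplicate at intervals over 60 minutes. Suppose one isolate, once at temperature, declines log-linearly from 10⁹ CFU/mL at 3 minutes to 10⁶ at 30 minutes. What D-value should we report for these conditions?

The D-value is the time needed for a tenfold fall at constant temperature. Here the count falls by three logs over the 27 minutes between the two readings.

If that slope proved misleading despite agreement between runs, one unseen cause could be the state of the culture before heating, since exponential cells are more heat-sensitive than stationary ones. A 100,000-fold dilution needs about 17 doublings to regain its original density. At roughly 20 to 25 minutes each, plus a short lag, that takes about six to eight hours. A markedly slow isolate might still be growing exponentially, but this one is at 10⁹ CFU/mL even after warming, consistent with entry into stationary phase. Growth curves could help interpret differences between isolates, but would not change the value measured under this defined preparation.

The other candidate is thermal lag, which duplicate plates cannot reveal. A 1 mL aliquot takes roughly a few minutes to warm, but the interval used begins once it is at temperature. Substantial further warming would also bend the curve, whereas the decline is log-linear.

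The value to report is therefore D at 56°C = 27/3 = 9 minutes, for this isolate grown for 8 hours at 37°C, heated in trypticase soy broth and recovered by pour plating. The final figure should come from the negative reciprocal slope of log₁₀ count against time in each run, excluding warm-up, with the 3 to 30 minute fitting interval and recovery medium stated.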